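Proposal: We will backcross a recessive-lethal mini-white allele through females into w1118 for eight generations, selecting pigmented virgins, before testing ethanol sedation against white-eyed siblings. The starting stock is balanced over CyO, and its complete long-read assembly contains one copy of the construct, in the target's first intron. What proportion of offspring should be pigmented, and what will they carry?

Review: Readers may fear losing a lethal allele, but crossing to w1118 keeps it heterozygous throughout. I looked harder at the use of colour as a substitute for genotype. Such substitutes mislead when several loci produce them and recombination pulls those loci apart. Backcrossing jeb[k05644] uncovers an orange-eyed true allele and a red-eyed second insertion, both homozygous lethal, which is why its shades must be separated and genotyped before one is chosen.

That requires a second copy, and the assembly shows that this stock has only one. The pigment gene lies within the very insertion being studied, so following one follows the other. Expect about half the offspring to be pigmented, assuming normal heterozygote viability, and those flies to carry the allele. Select pigmented virgins each generation and proceed to the sedation assay as written.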